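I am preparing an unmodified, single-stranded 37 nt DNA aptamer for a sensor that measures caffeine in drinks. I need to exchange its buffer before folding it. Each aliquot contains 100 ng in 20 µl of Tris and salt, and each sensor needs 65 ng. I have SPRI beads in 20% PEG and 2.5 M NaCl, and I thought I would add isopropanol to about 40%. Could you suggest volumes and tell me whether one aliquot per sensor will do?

One aliquot should do, provided you raise the isopropanol to at least 51%. Although 40% sounds like plenty, it would recover only about a tenth of your aptamer. Shorter strands need more alcohol to bind, and at 7.5% PEG a 37-mer reaches half recovery only near 48%. At 51%, expect around four-fifths.

First, calculate the total volume as V = X/(0.625 − Q/100), where X is the sample volume and Q is the isopropanol percentage. Yours comes to 174 µl. Add 0.375V of beads, or 65 µl, to hold PEG at 7.5%, followed by 89 µl of pure isopropanol. Pipette carefully, because falling three percentage points short can nearly halve your yield.

Next, divide the amount needed by fractional recovery. That gives 65/0.8, or a little over 80 ng of input, leaving you a modest margin.

Finally, check this with your own beads and aptamer, since either could shift the curve. Process spare aliquots at 48%, 51% and 54%, and compare input and eluted amounts by fluorometry. Keep the supernatants until you know the yield.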